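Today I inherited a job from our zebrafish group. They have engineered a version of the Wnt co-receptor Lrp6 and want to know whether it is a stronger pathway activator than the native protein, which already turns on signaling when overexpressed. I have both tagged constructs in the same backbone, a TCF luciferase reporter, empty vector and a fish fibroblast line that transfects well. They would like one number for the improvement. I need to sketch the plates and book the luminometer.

The usual move would be to transfect today and read in a day or two, since Lrp6 must reach the membrane and beta-catenin must build up. But my reference protein is already active. If both constructs drive the response to its limit, extra hours just let the weaker one draw level, and a threefold improvement could look like none. Having several steps between protein and promoter doesn't protect me from that.

My most important decision is therefore the harvest time. I'll put 100 ng of Lrp6 plasmid and 100 ng of reporter into each well of a 24-well plate at eight in the morning, and lyse at five, 9 hours later. If I get only one run, this is it.

With spare cells, I'll add a 24-hour plate carrying roughly 6, 12, 25, 50 and 100 ng of each construct, going higher if the response hasn't leveled off. Reporter stays fixed, and empty vector keeps total DNA equal. Simply halving the dose might leave me on the plateau.

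Each harvest needs its own empty-vector wells. Fold induction is construct signal divided by that control, and improvement is engineered induction divided by native induction. I won't average across doses or times.

I can use conditions where both proteins stand clear of control and more plasmid or time still raises their signals. If the early plate is barely above background, I'll try a few hours later. If the curves have flattened together, I'll go earlier or use less DNA.

I'll blot the tag from sister wells at the chosen dose and time. With equal protein, an advantage seen early and at low doses that vanishes at high doses would point to greater potency.

The 9-hour figure rests on little evidence, and cooler-growing fish cells may be slower. I'll recheck it for any new line or reporter, and give the group their number with its time and dose attached.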